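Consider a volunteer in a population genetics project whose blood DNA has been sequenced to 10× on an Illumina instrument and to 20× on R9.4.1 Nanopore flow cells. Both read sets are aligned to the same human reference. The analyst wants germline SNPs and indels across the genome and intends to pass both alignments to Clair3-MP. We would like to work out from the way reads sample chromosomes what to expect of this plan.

Begin with a heterozygous site. At mean depth d, the number of reads carrying the alternative allele is approximately Poisson with mean m = d/2. Suppose, for illustration, that a convincing call takes three such reads. The chance of falling short is

P = exp(−m) × (1 + m + m²/2).

For d = 30, P is about 0.00004. For d = 10, it is about 0.12.

A second platform can rescue these undersampled sites, along with sites where short reads map badly. It also brings mistakes, which for R9.4.1 are notably wrong lengths in homopolymers and short tandem repeats. Schematically,

joint errors = baseline errors − errors repaired + errors introduced.

With ample Illumina coverage there is little to repair. Shallow Nanopore reads then let the last term dominate, and the error can double or triple, chiefly through indels, even if the caller was trained on that mixture. This danger requires short reads that are already adequate, meaning above roughly 15×.

Our volunteer has 10×. About one heterozygous site in eight lacks three supporting short reads, so there is a great deal to repair. The Nanopore reads fill those gaps, while the Illumina reads help correct the Nanopore indel errors. The analyst should call jointly, as intended.

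1. Confirm both depths from the alignments.
2. Run Clair3-MP on the two files with a model matching the platforms and chemistry.
3. For routine validation, thin a truth genome unseen in training to 10× Illumina and 20× Nanopore, and call it jointly and from each platform.
4. Obtain separate SNP and indel F1 scores, overall and in homopolymers, tandem repeats and duplications.
5. Confirm that R = (1 − joint F1)/(1 − best single-platform F1) is below one for the variants of interest.

The sampling model is idealized, and experience varies between laboratories, so the measured R has the final say.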